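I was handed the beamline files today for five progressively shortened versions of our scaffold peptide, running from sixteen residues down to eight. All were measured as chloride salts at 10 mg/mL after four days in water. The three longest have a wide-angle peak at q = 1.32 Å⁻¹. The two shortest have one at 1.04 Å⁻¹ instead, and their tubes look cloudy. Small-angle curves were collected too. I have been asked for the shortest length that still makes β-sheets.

First I need real spacings. With d = 2π/q, I get about 4.8 Å for the longer peptides and 6.0 Å for the shorter ones. It would be easy to put the cutoff where the pattern switches, but that could overestimate the minimum length. A reflection belongs to the whole lattice, and strands packed obliquely could still sit 4.8 Å apart without producing one there. The 6.0 Å peak might be lamination, meaning the stacking of sheets. I shouldn't dismiss that just because I usually expect 8–12 Å.

The answer therefore depends mainly on amide I infrared spectra. I'll make sure residual trifluoroacetate is gone, since it absorbs in that region, and prepare all five in D₂O as chloride salts at 10 mg/mL and matching acidity. I'll wait the same four days, because assemblies can reorganize. A strong, narrow band near 1620 cm⁻¹ would support β-sheets, even with some disorder near 1650 cm⁻¹.

Next I'll look for fibrils by cryo-electron microscopy and in the small-angle curves. A peptide that really failed to assemble should have no β-sheet band, no fibrils and very little scattering.

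Then I'll fit elliptical cylinders and compare cross-sectional areas, πab, using the semiaxes a and b. Larger areas, bundling, phase separation or a sharp peak at a spacing of around 2 nm would support altered packing. The cloudiness is only a hint.

If the short peptides have both the band and fibrils, I'll report differently packed β-sheets down to eight residues, the shortest tested. Lamination stays tentative, because the precedent covers few peptide families and I would need diffraction from aligned samples to test it. If the band is missing, I'll consider other conformations, since 6 Å alone proves nothing about β-structure. Today's update will say that the short peptides pack differently, possibly show sheet stacking, and may still contain β-sheets.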